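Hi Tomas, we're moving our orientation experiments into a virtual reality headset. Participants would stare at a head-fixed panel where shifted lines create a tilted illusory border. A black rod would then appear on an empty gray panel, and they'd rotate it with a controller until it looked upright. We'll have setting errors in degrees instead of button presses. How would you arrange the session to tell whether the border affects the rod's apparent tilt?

A human tilt aftereffect depends partly on how closely the test background resembles the adapting one. That holds for your rod settings too, so an empty panel can hide transfer from the border, even with mean luminance equated.

Render a second test panel with lines of the same orientation, angular width, spacing and luminance as the inducers. Make them continuous, so that the border vanishes, and position them midway between the adapting lines. Keep this panel head-fixed at the same depth, with the rod drawn over it.

Have everyone make unadapted settings on both the lined and the empty panel. Then collect adapted settings on each, counterbalancing block order, randomizing the rod's starting angle and refreshing adaptation between trials.

For each panel, subtract the mean unadapted setting from the mean adapted setting. Separate baselines cancel any constant pull that the lines exert on the rod. Compare the two differences within participants, expecting the larger one among lines. Report both, and use the lined panel to decide whether the border's adaptation reaches the rod.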